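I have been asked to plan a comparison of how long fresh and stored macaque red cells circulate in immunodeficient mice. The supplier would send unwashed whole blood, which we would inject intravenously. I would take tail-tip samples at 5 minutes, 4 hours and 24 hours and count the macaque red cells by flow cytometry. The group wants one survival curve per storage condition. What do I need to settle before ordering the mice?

My habit would be to call the 5-minute sample 100%, but that hides any earlier loss, and a temporarily low reading would inflate everything after it. In NSG mice given unwashed, leukocyte-enriched human whole blood, tail-tip red cell frequencies can climb for 2–4 hours. Perhaps sequestered cells return, or perhaps the first sample undercounts them. With macaque blood this is only a risk, so I need to see the curve for myself.

First, I will bleed 3–5 pilot mice at 2, 5, 30, 120 and 240 minutes, plot raw frequencies, and inspect events outside the single-cell gate for aggregates.

If the values only fall, I can keep a fixed 5-minute baseline, or move it to 2 minutes if early loss matters. If they rise after 5 minutes, I must not fit a half-life from that point. I would use a tracer and a second sampling site to distinguish returning cells from a sampling artifact, and try leukoreduced packed red cells first. The human version of that product declines without rebound in NSG mice, although some cells are already gone by 5 minutes. I would have to check the macaque version.

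Storage could affect loss before the first bleed, so I want the tracer anyway. I can start from the human recipe of 20 µl of washed UBI-GFP mouse red cells per 200 µl of packed cells. A drop in the macaque-to-tracer ratio between syringe and bleed would reveal selective loss, though it would not establish absolute recovery.

Finally, I will match red cell doses between groups, since normalizing cannot be trusted to cancel a dose difference. I will report raw frequencies beside relative survival, calculated as 100 × later frequency ÷ baseline frequency.

For now I will order only the pilot mice, and let their curves decide the product and baseline.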